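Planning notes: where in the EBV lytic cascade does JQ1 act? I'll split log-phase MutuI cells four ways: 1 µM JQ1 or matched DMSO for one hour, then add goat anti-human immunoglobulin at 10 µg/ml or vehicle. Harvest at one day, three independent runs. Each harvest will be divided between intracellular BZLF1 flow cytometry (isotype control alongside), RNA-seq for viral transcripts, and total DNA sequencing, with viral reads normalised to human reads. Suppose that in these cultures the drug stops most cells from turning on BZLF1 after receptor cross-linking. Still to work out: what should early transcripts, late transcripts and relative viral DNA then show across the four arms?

Let's draw the chain: receptor cross-linking, BZLF1, early genes, viral DNA replication, then late genes. A cell that never turns on BZLF1 should do little of what follows, so we need to ask whether anything we add could fake or bypass that block.

JQ1 also suppresses MYC, on which Burkitt cells depend, so a day at 1 µM may well slow growth. Could we just be seeing sick cells? To explain losing most of the BZLF1 response, the drug would have to disable most responders within the first few hours or selectively kill them by harvest. Cytostasis is much likelier than death on that scale, and a fixable viability dye in the flow tubes would show the difference. Slower growth also barely changes our DNA ratio, because latent episomes replicate in step with the host genome. The JQ1-only arm measures any such drift.

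Then we have the other ingredients. DMSO is matched and, at the usual 0.1% or less, should do little. The antibody can trigger apoptosis as well as reactivation, but both stimulated arms receive it. Fixation and permeabilisation can raise background staining, which the isotype and unstimulated samples reveal, and they don't touch the portions we sequence. None of these offers a route around BZLF1.

So with DMSO alone we expect low early and late transcripts and baseline viral DNA, reflecting latent episomes plus a few spontaneously lytic cells. JQ1 alone should look similar or slightly lower. DMSO plus antibody should give strongly raised early transcripts, raised late transcripts and a higher viral-to-human DNA ratio, although the last two may still be climbing at one day. JQ1 plus antibody should bring all three down towards baseline, with a residue from cells that escape. That places a block at or before BZLF1 expression. Any additional downstream block would be largely masked, and we would need to supply BZLF1 directly to test for it.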